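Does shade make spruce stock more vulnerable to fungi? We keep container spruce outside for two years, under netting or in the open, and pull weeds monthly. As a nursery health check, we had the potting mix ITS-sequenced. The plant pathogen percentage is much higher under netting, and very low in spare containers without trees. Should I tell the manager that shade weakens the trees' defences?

Best answer: Check what those fungi infect first. Old containers often carry moss or liverworts despite weeding, and their parasites also count as plant pathogens. Treeless containers cannot settle the host, because they differ in shade and moisture too. Rank taxa by how much their mean share changes under netting, read up on the leaders' hosts, and run the comparison with and without them. If the gap vanishes with one moss specialist, you have no clear evidence of greater pressure on spruce. If spruce pathogens carry it, testing defences makes sense.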